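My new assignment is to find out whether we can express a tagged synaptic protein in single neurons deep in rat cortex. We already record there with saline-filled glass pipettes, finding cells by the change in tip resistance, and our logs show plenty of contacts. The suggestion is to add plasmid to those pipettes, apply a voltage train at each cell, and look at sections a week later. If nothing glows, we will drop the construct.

A hasty negative would blame the construct for what could be the saline's failure. In mouse cortex, saline can allow normal cell detection yet yield no expression, so our contact logs prove little. I will dissolve the plasmid in potassium gluconate internal solution instead, halt when resistance is 8–10% up, and electroporate only cells that spike, spontaneously or with injected current. The mouse evidence is narrow and may not carry over to rats, so I will first check two or three brains using a reporter we trust.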